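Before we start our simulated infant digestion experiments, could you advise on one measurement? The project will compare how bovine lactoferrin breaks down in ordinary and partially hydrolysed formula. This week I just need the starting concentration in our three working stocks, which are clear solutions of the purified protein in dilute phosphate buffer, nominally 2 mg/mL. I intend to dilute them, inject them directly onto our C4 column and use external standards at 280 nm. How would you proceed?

Your plan is right for these stocks.

Lactoferrin assays run into trouble when the protein has to be recovered from certain foods. With some partially hydrolysed formulas, a single pH 8 phosphate extraction followed by heparin capture finds only about half of what was added, and external calibration does nothing to restore it. Experience differs across laboratories, so analysts handling those foods should check spike recovery with two warm extractions, changing to a pH 6 buffer containing urea, NaCl, EDTA and Tween 20 when it is short of 90%.

Your samples are purified protein already dissolved in buffer. They contain no food components to trap it, and there is no extraction to leave incomplete or capture step to fail. Samples and standards reach the detector by the same route.

Prepare your normal calibration series and dilute each stock into its range. Inject, integrate the lactoferrin peak at 280 nm and read the concentration from the line. Multiply by the dilution factor, and use those three values as your stock concentrations.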